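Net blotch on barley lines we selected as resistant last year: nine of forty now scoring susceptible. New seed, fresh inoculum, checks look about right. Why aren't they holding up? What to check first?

My best bet is that the fresh inoculum differs in virulence from last year's. Net blotch resistance is often isolate specific, so a new isolate can defeat some lines while the checks behave normally. First, compare the source records and look at the lesions, because the net and spot forms are controlled by largely different resistance genes. Check the pedigrees too, since a resistant parent shared by the nine would point to one defeated gene. If so, keep both isolates and screen with them separately in future.

The next possibility is that last year's scores flattered them. Selection on one test always picks up some escapes and borderline lines, particularly under light disease. See whether the nine were near your cutoff or poorly replicated, and reclassify them if so. Also confirm that you scored the same growth stage, since lines with adult plant resistance can be susceptible as seedlings.

The third is the new seed, through segregation, mixture or mislabelling. A mix of resistant and susceptible plants within a line suggests this, and markers can confirm it. Reselect single plants or return to remnant seed.

One seedling test should separate these. Grow old and new seed of the nine, with a few lines that held up and your checks, and inoculate with old and new inoculum separately, using three pots per combination. Spray at the two-leaf stage with about 5,000 to 10,000 conidia per ml, keep leaves wet for 24 hours near 20°C, and score after seven to ten days on the Tekauz scale for that form. Failure only with new inoculum means virulence, and failure only with new seed means the seed. Failure throughout suggests an optimistic first score or adult plant resistance.

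If last year's culture is gone, reisolate from stored dried leaves, or compare the seed lots with the current inoculum alone. Keep the nine out of crosses for now, but see them as adults in the field before discarding any.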